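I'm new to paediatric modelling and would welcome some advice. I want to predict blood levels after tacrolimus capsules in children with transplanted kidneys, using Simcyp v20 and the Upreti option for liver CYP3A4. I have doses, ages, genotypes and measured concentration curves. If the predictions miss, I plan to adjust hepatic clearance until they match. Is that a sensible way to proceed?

Blood levels after an oral dose depend on gut enzyme as well as liver enzyme, and when the gut wall removes most of the dose, exposure varies almost inversely with its activity. Choosing Upreti in v20 also leaves gut CYP3A4 flat at the adult level. This combination overpredicts tacrolimus AUC about twofold in children like yours, so you cannot pin a miss on hepatic clearance alone.

Set the gut first, by entering the liver's CYP3A4 ontogeny parameters for the intestine too. For kidney recipients aged about 3 to 18 who aren't CYP3A5 high metabolisers, that takes away most of the AUC error. Expect peaks to remain about 40% high and troughs to drop about a fifth below observed values. Treat it as a modelling adjustment, since the added enzyme may be offsetting an error elsewhere.

Outcomes vary between labs, so simulate flat and Upreti guts with the liver curve fixed, and compare AUC, peak and trough with your measurements across age. Leave hepatic clearance alone for now and begin with those two runs.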